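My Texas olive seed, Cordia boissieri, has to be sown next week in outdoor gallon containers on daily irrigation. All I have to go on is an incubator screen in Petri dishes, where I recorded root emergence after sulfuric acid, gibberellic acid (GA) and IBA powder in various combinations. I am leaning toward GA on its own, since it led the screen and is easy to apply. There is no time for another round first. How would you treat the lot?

Dish counts describe seed that stays wet and in contact with its chemicals, and their ranking can reverse once water drains through soil. In this species, GA alone may do no better outdoors than untreated seed, while the full combination can give several times as many plants. I would use all three steps on most of your lot.

Scarify in 95% sulfuric acid for 120 minutes, using a fume hood and acid protection, then neutralize, wash and dry. Soak in 100 mg/L GA for 24 hours, drain and dry. Finish with 3% IBA powder. This order spares the hormones from acid and keeps the powder on.

Support for the recipe is limited. Scarification may let GA enter before irrigation removes it, but that is unproven, and the separate roles of acid and IBA are unknown. So sow comparison groups alongside, with about 70 seeds each left untreated, given each step alone, or given acid plus GA. Follow them for two months at minimum, and compare live seedlings per seed with a binomial model before simplifying next year's treatment.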